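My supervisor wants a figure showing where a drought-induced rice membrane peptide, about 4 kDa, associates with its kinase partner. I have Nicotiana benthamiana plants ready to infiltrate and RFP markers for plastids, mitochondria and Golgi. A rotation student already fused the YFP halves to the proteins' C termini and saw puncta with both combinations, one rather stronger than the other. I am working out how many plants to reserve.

Three mixes would cover the stronger combination, but strength tells me nothing about whether the peptide reached all its destinations. I am hanging 9 or 18 kDa on a 4 kDa protein, and either load could block a targeting signal. The weaker puncta might include an organelle that the stronger ones lack.

So I need plants for six mixes, both combinations with every marker, plus negative and single-fluorophore controls, repeated three times. Each combination gets its own Pearson and thresholded Manders scores from about ten regions, checked by Costes randomization.

I will reserve another tray for a density series, starting at OD600 0.1 per strain and imaging live on day three. A compartment that appears only at high density will be suspect.

I should start cloning the N-terminally tagged peptide now, because both existing combinations could share the same blind spot. I also want each protein alone with intact YFP, to look for possible recruitment.

The versions may all agree. If they differ, the figure will show each, labeled by fragment, terminus and density.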